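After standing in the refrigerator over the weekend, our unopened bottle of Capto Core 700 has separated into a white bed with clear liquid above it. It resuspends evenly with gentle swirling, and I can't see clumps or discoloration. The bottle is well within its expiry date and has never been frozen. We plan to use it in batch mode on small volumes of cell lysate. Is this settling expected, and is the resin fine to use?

Yes, that settling is expected, and the resin is fine to use. Capto Core 700 is supplied as agarose beads in 20% ethanol, and the beads sink into a white bed whenever the bottle stands. Even resuspension with no clumps or discoloration is just what you want to see.

For batch use on small volumes, I would start like this:

- Let the bottle reach room temperature and swirl it just before each withdrawal, using a wide-bore or cut tip. Avoid magnetic stir bars, which grind the beads.
- Wash your aliquot three times in about five volumes of PBS or your sample buffer to remove the ethanol, spinning at around 500 g for one to two minutes. Then make it up to a 50% slurry.
- Clarify the lysate first. If it is viscous or host nucleic acid matters, treat it with a nuclease, since long DNA is too large to enter the beads.
- Try 100 to 200 µl of slurry per ml of lysate, mixing end over end for 30 to 45 minutes. Repeat with fresh resin if you need it cleaner.
- Spin and keep the liquid. Viruses and other material above roughly 700 kDa stay outside the beads, while smaller contaminants are trapped inside.

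An empty spin column is handy for that last step, because it recovers the liquid between the beads without carrying resin over. Keep the remaining stock tightly capped in its ethanol, and don't let it freeze or dry out.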